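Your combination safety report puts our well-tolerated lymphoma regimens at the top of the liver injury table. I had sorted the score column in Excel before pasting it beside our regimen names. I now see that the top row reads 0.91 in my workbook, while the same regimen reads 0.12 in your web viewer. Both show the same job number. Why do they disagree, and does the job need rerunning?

Sorting the scores before pasting almost certainly separated them from their regimen names. The scores moved while the names kept their original order, so the 0.91 landed beside whichever regimen was listed first. The viewer's 0.12 should be the correct value, and the job doesn't need rerunning, because edits in Excel don't affect the stored results.

To confirm, find 0.91 in the viewer's liver injury table. It should belong to a different regimen, and that is the one that deserves a closer look.

Download a fresh export with names and scores together, and rebuild the table from that, since every row in your current sheet could be mismatched. If you need your own labels, bring the scores across by regimen ID with XLOOKUP, or VLOOKUP set to exact match. Then convert the range to a table with Ctrl+T and sort from its header, which keeps each row intact. Check a few regimens against the viewer afterwards. Only if an untouched export also disagrees would I contact support, with the job number and both values.

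If the workbook has already been shared or used for slides, replace those copies, as the same mix-up may have made high-scoring regimens look safe.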